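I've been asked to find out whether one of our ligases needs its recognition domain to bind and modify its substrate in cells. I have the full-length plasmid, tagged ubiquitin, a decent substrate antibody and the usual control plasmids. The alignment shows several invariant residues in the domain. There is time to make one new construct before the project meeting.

I could mutate an invariant residue, but what would failure tell me? A broken domain might simply get in the way. Keeping only the catalytic core would sacrifice the linker too, and that might be where the substrate binds.

So I'll take out just the predicted fold, including any tandem copies, and leave the linker. I'll compare binding and ubiquitylation with wild type, vector and dead enzyme. If both persist at matching expression, the domain isn't needed here. Otherwise, I must check folding and other endpoints before calling it required.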